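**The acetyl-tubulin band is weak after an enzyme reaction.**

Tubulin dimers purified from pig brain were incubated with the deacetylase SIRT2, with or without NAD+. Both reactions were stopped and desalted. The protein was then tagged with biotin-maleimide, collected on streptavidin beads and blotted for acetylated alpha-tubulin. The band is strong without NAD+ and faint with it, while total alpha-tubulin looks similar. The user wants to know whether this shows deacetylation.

**Likely cause:** The enzyme has removed acetyl groups, as expected.

**What to rule out:** A weak signal from a tagged subunit can mislead when the protein carried the tag while its modification was being established. A genetically encoded terminal tag can suppress acetylation, as it does on the yeast septin Shs1, and the answer then is to purify the untagged subunit through a partner. In this case, the tubulin was acetylated in the animal and received its biotin only after the reaction ended. The tag cannot have influenced either event, so the capture scheme can stay.

**Action:**

1. Image the acetylated and total alpha-tubulin blots within their linear range.
2. Subtract background, and divide the acetyl signal by the total signal for each sample.
3. Divide the ratio with NAD+ by the ratio without it to obtain the fraction of acetylation remaining.
4. Repeat with independent reactions, including one with NAD+ but no enzyme.

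If the loss requires both SIRT2 and NAD+, report it as deacetylation.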